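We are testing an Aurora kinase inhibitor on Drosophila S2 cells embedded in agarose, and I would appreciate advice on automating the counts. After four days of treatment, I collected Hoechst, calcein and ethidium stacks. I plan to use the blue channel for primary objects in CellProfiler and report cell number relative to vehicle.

Make calcein bodies your primary objects, without nuclear seeds, and add ethidium-positive dead cells. Drugs that disrupt mitosis may fragment nuclei or leave them invisible, so Hoechst counting can multiply some cells and silently omit others, even when ethidium shows little death.

Detect DNA separately, relate it to the bodies, and keep bodies that contain none. Report total cells with the fractions whose nuclei are fragmented or undetectable. Whether your inhibitor hides nuclei is uncertain, so check against blinded manual body counts in each condition.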